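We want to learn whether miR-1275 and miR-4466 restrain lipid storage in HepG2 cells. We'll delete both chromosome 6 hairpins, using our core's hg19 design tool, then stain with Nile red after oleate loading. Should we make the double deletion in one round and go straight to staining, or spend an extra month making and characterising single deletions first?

Both routes assume that each tiny RNA comes from the place where an older reference puts it. But a sequence that short carries little evidence of its origin, and a reference with whole regions missing can't show you all the alternatives. You can delete exactly what you intended while production continues somewhere else.

The missing material that matters here is ribosomal DNA. A transcript from its spacer promoter spans miR-1275, and its 5′ external transcribed spacer contains miR-4466. Your edits will leave hundreds of those repeats in place. Should they feed either mature pool, your double mutant might really lack one microRNA or neither, and ordinary staining would lead you to abandon both.

I'd make the singles first, and use that month to find out whether each annotated gene is the only source. Different labs' findings don't agree. Transcription of a repeat needn't yield mature microRNA, and in MCF-7 cells the miR-1275 RT-qPCR signal can vanish when its annotated gene goes. For miR-4466 the question is open.

Start by searching a complete, telomere-to-telomere assembly with each mature sequence, leaving off the hairpin flanks, to get a list of candidates. Once the deletions are confirmed by sequencing, measure both mature RNAs in each clone and in parental HepG2, against a synthetic pool lacking the targets. If each disappears with its own gene, build the double. If one persists, don't treat that line as a null when you stain it.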